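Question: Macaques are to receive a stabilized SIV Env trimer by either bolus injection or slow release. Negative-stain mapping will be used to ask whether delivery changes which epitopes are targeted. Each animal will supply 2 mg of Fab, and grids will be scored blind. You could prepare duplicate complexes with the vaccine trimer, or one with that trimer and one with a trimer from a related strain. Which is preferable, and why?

Model answer: The comparison treats an unoccupied site as evidence that a mixture contains nothing able to bind there. Duplicates test whether that observation is reproducible, but cannot reveal a blind spot belonging to the probe. Such blind spots probably arise when plentiful binders prevail over scarce ones. A target that loses some of the plentiful binders, while keeping shared sites, may bring the scarce ones into view.

In these macaques, strain-specific Fabs could conceal responses to conserved gp41. Both duplicates would agree, and a delivery method that merely shifted the balance of antibodies might be said to eliminate a response. Limited evidence from rabbits given HIV-1 Env shows that the matched trimer can miss antibodies that a relative reveals. Whether SIV Env behaves likewise needs checking.

The second design is preferable because it includes that check. Select a stable, native-like relative that the animals never received and that their sera recognize in ELISA. Divide every animal's Fabs, starting with 0.5 mg per 15 µg of trimer in separate overnight incubations. If extra sites appear, repeat the matched complex with spare Fab, where they should remain unseen if the probe is responsible. Compare delivery methods on each trimer and on the union, treating that union as a minimum repertoire.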